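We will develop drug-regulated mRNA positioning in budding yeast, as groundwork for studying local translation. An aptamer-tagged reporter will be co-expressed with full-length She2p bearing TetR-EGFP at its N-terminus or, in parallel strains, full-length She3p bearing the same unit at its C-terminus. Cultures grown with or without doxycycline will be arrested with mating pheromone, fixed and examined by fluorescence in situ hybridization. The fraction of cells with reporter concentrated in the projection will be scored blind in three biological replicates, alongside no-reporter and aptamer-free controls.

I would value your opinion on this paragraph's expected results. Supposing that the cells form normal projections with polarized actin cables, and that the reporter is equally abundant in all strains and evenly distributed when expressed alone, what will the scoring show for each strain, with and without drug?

The placement of the TetR-EGFP unit deserves a look, because adding roughly 50 kDa could obstruct a transport protein. To abolish localization, it would have to prevent coupling to the Myo4p motor. She3p binds Myo4p through its N-terminal region, so a C-terminal fusion leaves that contact free. She2p joins the motor through She3p using surfaces on its folded body, which an N-terminal extension is unlikely to cover. Both proteins are full-length and generally tolerate terminal tags, and TetR supplies the RNA binding here. The fusions might differ in efficiency, but there is no particular reason to expect either to fail.

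Without doxycycline, both strains should therefore show a clearly increased fraction of cells with reporter concentrated in the projection, as Myo4p carries the tethered RNA along the polarized cables. With doxycycline, TetR releases the aptamer, and that fraction should fall toward the aptamer-free baseline, although the fusion proteins can still reach the tip. Aptamer-free reporter should remain dispersed regardless of drug, and no-reporter cells should show only background. The exact percentages, and which fusion performs better, must come from the scoring.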